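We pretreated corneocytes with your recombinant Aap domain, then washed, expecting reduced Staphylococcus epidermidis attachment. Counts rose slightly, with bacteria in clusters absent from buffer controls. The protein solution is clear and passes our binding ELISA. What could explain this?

My best bet is that bound Aap is recruiting bacteria. B repeats self-associate in the presence of zinc, so a construct containing them could cover host ligands while bridging to bacterial Aap. Omitting zinc may not prevent this. Alternatively, soluble aggregates could provide multivalent attachment sites, or residual protein could agglutinate the inoculum. Neither clarity nor ELISA binding excludes these.

First, mix bacteria with protein or buffer, without corneocytes, and examine after 30 minutes.

- If protein causes clumping that 100 µM DTPA prevents, suspect zinc-dependent bridging and try an A-domain-only construct.
- If clumping persists, compare freshly size-excluded monomer, and add two washes after pretreatment.
- Even if nothing clumps, test whether protein-coated plastic captures Aap-positive but not Aap-negative bacteria, since recruitment may require a surface.

For blocking, I'd use a different adhesin that shares the ligand, such as the S. aureus SasG A domain, alongside buffer and equimolar Aap and nonbinding domains.

Score total counts and the fraction in clusters for every treatment, because clustering can hide real inhibition. Pretreating bacteria with anti-A-domain Fab fragments is a good fallback.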